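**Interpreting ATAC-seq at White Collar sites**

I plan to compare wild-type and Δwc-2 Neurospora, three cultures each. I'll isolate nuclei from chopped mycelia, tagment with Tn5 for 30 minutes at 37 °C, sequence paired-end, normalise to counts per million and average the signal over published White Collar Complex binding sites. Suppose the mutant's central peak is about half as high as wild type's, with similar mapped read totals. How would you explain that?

Consider what a White Collar binding site experiences in each strain. In wild type, WC-1 and WC-2 bind together, compete with nucleosomes and recruit remodellers that help keep the DNA open. Without WC-2, no functional complex forms, and nucleosomes can cover the site more often. The question is whether this difference survives until Tn5 arrives.

The first concern is light. WC-1 is a blue-light receptor, so dark-grown mycelium lifted onto a lit bench can begin responding within minutes, while the mutant cannot. This could enlarge the difference and would matter for a claim about the dark state or a particular circadian time. No such claim is made here, however, and opening triggered by light would still depend on WC-2. Matched lighting is sufficient for this comparison, with red safelight handling if darkness is the intended condition.

Next comes the wait in isolated nuclei. Chopping dilutes ATP and soluble factors, so active remodelling largely stops. During 30 minutes at 37 °C, some bound complex may dissociate, but the nuclei cannot mount a normal heat-shock response and nucleosomes mostly stay put. Any relaxation would tend to shrink the difference, making it an unlikely source of a twofold gap.

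Finally, equal read totals do not guarantee equal enrichment, since damaged nuclei or extra mitochondrial reads can flatten peaks in counts per million. That would require roughly halved enrichment consistently across the mutant cultures, which is unlikely with parallel preparations and would be evident at unrelated promoters.

The likeliest explanation is therefore that WC-2 is needed for full chromatin accessibility at these sites, with greater nucleosome occupancy in its absence. The remaining signal plausibly reflects other factors and intrinsically open promoter DNA. Because the profile is an average, some sites may close almost completely while others barely change.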